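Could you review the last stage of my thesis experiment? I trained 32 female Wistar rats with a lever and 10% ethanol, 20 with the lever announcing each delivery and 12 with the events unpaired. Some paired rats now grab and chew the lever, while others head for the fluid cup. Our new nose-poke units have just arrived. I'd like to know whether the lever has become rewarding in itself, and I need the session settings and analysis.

Run four daily tests, and decide now to compare your lever-chewing rats, the sign-trackers, with the other paired rats. Reinforcement by an ethanol cue may be restricted to them, and may show only in the middle sessions or not until the last. An opening session averaged over everyone could easily miss it.

1. Fix the sign-tracker classification on the final training day, before seeing any pokes.
2. The next day, remove the cup and mount both units. Optionally, let every rat explore briefly with no lever or ethanol. Pilot the duration so that poking wanes without stopping, and use the counts to balance side biases when assigning the active unit.
3. Test on each of the following four days with no ethanol. Active pokes one to three each bring the lever out for 2.5 seconds, after which it comes on a variable-ratio 2 schedule. The other unit only counts pokes.
4. End each session half an hour after the first active poke, or after an hour if she makes none.
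5. Calculate paired (active − inactive) minus unpaired (active − inactive). Put group, unit and session in one analysis, with comparisons chosen beforehand and corrected for their number.
6. Graph both units across days, because preference can rise and then disappear. A significant day beside a nonsignificant one does not itself demonstrate change.
7. Score contacts with the earned lever as attraction, which alone is not evidence enough of reinforcement. Keep any correlation between sign-tracking and active pokes within groups, as pooling can inflate it.

Keep all four tests even if you habituate, since brief exposure does not assure an immediate preference. Masking by exploration remains a conjecture, and the rats may simply learn the response gradually.

Treat this timing as something to verify in your chambers. It derives from one laboratory, and with food cues others commonly need just one session and describe no habituation.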